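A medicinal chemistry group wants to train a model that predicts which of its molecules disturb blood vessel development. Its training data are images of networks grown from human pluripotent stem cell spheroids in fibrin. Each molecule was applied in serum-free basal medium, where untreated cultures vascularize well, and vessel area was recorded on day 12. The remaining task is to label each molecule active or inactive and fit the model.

In these cultures, added VEGF and FGF2 change how vessels form more than how much network forms. Supplements favor outward sprouting, while basal networks assemble inside spheroids. A molecule can abolish vessels in one medium yet preserve their area in the other, so some "inactive" labels may be wrong.

Before training, retest the molecules with and without 50 ng/mL VEGF plus 20 ng/mL FGF2 on shared plates. Compare each with vehicle in the same medium, keep both labels, and count activity in either. Evidence for this behavior is limited, so pilot your line first.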